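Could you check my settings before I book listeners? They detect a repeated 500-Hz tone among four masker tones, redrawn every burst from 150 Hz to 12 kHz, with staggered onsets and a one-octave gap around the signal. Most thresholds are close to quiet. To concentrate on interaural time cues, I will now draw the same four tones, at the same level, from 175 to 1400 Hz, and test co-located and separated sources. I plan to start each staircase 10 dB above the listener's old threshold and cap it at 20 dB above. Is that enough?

Your listeners are near quiet with a sparse, changing masker, so they are segregating the signal easily and have a lot to lose. Confining those tones to three octaves around the signal can largely remove that advantage, even with the gap unchanged. Density predicts only 10 log10(5.3/2), about 4 dB, but you should plan for about 20 dB. Your tracks would probably start inaudible, and many would hit the cap.

First measure each listener in quiet, then with four tones within a third of an octave of 500 Hz, keeping level and timing unchanged. That on-frequency threshold is your first estimate for the narrow, co-located condition. Start comfortably above it and raise the cap within safe limits.

Interleave both ranges, adding a condition matched in tones per octave if you want to separate bandwidth from density. Compute release as co-located minus separated threshold within each range. It may grow greatly, since your broad masker leaves little masking to remove. The 20 dB figure rests on limited evidence, so pilot these settings.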